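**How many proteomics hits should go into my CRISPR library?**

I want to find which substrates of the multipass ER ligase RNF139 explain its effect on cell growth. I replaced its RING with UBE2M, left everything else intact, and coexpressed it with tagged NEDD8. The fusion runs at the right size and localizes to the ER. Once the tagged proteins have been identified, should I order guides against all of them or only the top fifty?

**Best answer:** Replacing only the RING is the usual design, but in a multipass ligase it can give a well-expressed fusion that barely transfers NEDD8. Your library could end up targeting purification background.

Before ordering guides, build two more RING-free fusions: the smallest cytosolic region that might bind substrates or ubiquitin, and a version extended through any neighboring binding region. Such fragments can label even membrane-anchored substrates. Blot all three for total NEDD8 conjugates and modification of a known substrate, and collect hits only from constructs passing both. The evidence comes from AMFR alone, so let your blots choose.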